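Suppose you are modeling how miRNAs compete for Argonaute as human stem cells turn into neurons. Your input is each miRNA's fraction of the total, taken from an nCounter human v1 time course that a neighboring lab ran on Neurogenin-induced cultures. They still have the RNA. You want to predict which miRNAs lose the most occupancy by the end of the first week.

Your model inherits that denominator, and this kit can miss miR-124, possibly your biggest competitor. If half the pool goes uncounted, every other fraction doubles. So request miR-124 qPCR on biological grounds, alongside at least two anchor miRNAs that both platforms quantify well. Where the panel failed, estimate its counts as anchor counts × 2^(anchor Cq − miR-124 Cq), averaging over anchors for each sample. Enter that as a qPCR-derived value and rebuild all fractions before fitting. These inputs are approximate, so rerun the model with each anchor alone.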